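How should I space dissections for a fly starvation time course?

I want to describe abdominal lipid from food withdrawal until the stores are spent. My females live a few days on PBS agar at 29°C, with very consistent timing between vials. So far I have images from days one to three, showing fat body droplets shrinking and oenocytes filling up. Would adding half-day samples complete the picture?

You need later samples, which means changing the medium. Flies on PBS can die days earlier than their stores would dictate, even when vials agree and droplets shrink. On the mineral base of the holidic diet, the longest survivors can reach roughly ten days at 29°C.

For one litre, autoclave 20 g agar in 850 mL purified water. At 60°C, stir in 100 mL sterile buffer holding 3 mL glacial acetic acid, 3 g KH₂PO₄ and 1 g NaHCO₃. Use separate stocks to supply CaCl₂·6H₂O (250 mg), MgSO₄ (250 mg), FeSO₄·7H₂O (25 mg), ZnSO₄·7H₂O (25 mg), CuSO₄·5H₂O (2.5 mg) and MnCl₂·4H₂O (1 mg), then top up. I am quoting from memory, so check the published formula.

Dissect through at least day seven. Oenocytes gain lipid for about three days but later lose it, and small droplets appear in the neighbouring fat body after about day five. Your present window misses that reversal.

The evidence is narrow, so pilot your strain on both media. Before calling the stores spent, measure triglyceride and glycogen near death.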